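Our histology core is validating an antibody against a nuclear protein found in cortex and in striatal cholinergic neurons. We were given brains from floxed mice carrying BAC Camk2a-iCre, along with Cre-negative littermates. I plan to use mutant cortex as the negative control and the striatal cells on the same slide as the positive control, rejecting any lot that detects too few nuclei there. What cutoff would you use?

A nucleus stains only if it still contains the protein, and this driver recombines in roughly 80% of striatal cholinergic neurons. A good antibody may therefore reveal just 10–20% of the normal count, so use Cre-negative tissue as your positive control. Predict the fraction remaining in mutants as 1 − f × r, where f is the cholinergic fraction of stained control cells and r is the recombined fraction of cholinergic cells. Evidence for r is limited, so check it with a reporter cross. Count choline acetyltransferase-positive cells to confirm that the neurons remain.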